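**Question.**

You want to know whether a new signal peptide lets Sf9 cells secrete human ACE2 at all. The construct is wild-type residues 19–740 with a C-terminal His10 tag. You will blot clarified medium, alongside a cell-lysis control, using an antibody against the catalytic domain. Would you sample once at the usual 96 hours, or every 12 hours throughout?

**Model answer.** A long incubation lets an enzyme keep reacting, so a late sample can underrepresent the original molecule. Here the ectodomain, a zinc carboxypeptidase, probably removes much of its own tag. That makes nickel purification poor, unless the tag is protected by the T371W mutation (about 10 mg/L) or EDTA (1 mg/L or less).

To mislead us, however, trimming must remove what we detect. This antibody binds far from the tag and counts trimmed and intact protein alike. Tag loss may well occur, but cannot change the answer. Sample once at 96 hours, leave the construct and medium as they are, and look for the ACE2 band.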